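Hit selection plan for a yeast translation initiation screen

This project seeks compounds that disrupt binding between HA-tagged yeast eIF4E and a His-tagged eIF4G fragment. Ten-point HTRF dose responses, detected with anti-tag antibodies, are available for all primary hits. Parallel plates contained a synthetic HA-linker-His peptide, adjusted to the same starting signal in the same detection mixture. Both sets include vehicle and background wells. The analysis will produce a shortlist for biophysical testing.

The peptide plates will be used directly as an exclusion filter. Such filtering is unsafe when the control is a dual-tagged version of the target or a close relative, since true ligands can then alter its signal and must be retained pending a tag-only test. Our peptide consists of the tags and a linker, so it already provides that test. No additional control or provisional category is required.

For each well, we will compute R = 10,000 × emission at 665 nm / emission at 620 nm. Inhibition, as a percentage, will be 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground), using reference wells from the same plate. We will review donor emission for optical effects and fit curves for both assays.

Compounds that inhibit the peptide signal at concentrations comparable to their primary activity will be excluded as assay interference. Those that leave it flat will be shortlisted, with no binding site assumed. Shortlisted compounds will be tested for binding to eIF4E by surface plasmon resonance, followed by bait-normalised co-immunoprecipitation and a translation assay in cells.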